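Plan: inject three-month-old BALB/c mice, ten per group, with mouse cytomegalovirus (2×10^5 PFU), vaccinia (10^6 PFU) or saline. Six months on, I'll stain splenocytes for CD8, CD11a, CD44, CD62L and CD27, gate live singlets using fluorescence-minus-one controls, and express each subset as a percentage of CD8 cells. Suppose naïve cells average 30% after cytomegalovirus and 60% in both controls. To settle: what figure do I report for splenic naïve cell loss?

No figure for naïve cell loss can be reported from these data. What I can report is that naïve cells make up 30% of splenic CD8 cells after cytomegalovirus, against 60% in both controls.

It is tempting to call that a 50% loss, but that requires the total number of CD8 cells to be the same across groups, and this virus gives me a specific reason to doubt it. Mouse cytomegalovirus persists and maintains large effector-memory populations for months. Those cells enlarge the denominator, lowering the naïve percentage even if every naïve cell is still there.

Could expansion explain a change this large? As a rough illustration, a control spleen with 10 million CD8 cells would hold 6 million naïve cells. Adding 10 million memory cells takes the naïve fraction to 30% with no loss at all. If the total instead rose to 15 million, there would be 4.5 million naïve cells, a 25% loss. If it stayed at 10 million, the loss would be 50%. Substantial expansion is plausible here, and all three cases give the same percentages.

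The controls do not settle this. Vaccinia is cleared and its response contracts, so neither control group shares the sustained expansion. Fluorescence-minus-one controls help place the gates but say nothing about how many cells the spleen held.

I will therefore add absolute counts at harvest. For each mouse, I will process the whole spleen, count viable cells with a counter or counting beads, and multiply by the fraction of live singlets that are naïve CD8 cells (CD44 low, CD11a low, CD62L high and CD27 positive). I will do the same for the memory subsets. Any loss will then be reported as the reduction in naïve cells per spleen relative to saline, with a confidence interval.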